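On day seven of a mammary organoid assay, wells with nothing visible are usually marked negative. Some nevertheless contain small clones that yield colonies in a second culture, so the visual score overlooks the less prolific progenitors.

Mass spectrometry software can make a similar omission. Its preset intensity floor may remove faint ions that belong to a real metabolite, leaving too few to work out its mass. Both procedures are tuned to conspicuous examples and silently discard the rest.

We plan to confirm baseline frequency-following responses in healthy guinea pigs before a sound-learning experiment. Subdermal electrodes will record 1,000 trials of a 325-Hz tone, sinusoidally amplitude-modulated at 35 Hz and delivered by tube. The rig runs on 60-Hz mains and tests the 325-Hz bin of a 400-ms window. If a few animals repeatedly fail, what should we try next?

The rig recognises only the most familiar form of response, and repeating a narrow test tends to exclude the same unusual cases again. Its carrier bin is the counterpart of the visible clone or intense ion, while the tone's sidebands go unexamined. In people, a sideband is sometimes the only place where a response is detectable, perhaps owing to cancellation among neural sources. Guinea pigs may be similar, in which case we would be excluding usable animals.

Checking needs neither a second assay nor a lower floor, because the information is already in the spectrum.

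1. Calculate the sidebands, 290 and 360 Hz, and omit 360 Hz because it is a mains harmonic.
2. Rescore all animals at 290 and 325 Hz, requiring p below 0.025.
3. Check that passing peaks vanish when the tube is clamped.
4. Count either frequency as a response, and log a non-detection only if both fail.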